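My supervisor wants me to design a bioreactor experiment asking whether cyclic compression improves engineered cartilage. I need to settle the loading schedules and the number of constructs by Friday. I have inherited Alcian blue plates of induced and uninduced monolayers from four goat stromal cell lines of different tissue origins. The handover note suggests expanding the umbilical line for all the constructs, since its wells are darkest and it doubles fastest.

The whole design depends on these cells being able to make cartilage, and dark wells do not establish that. If the blue is intracellular, I could spend months compressing constructs with almost no matrix.

Before expanding anything, I will examine coded wells in brightfield and phase contrast, counting only fields where blue extends outside cell outlines. I will use a line that reproducibly exceeds its controls on that count, even if it looks paler overall. This is only a qualitative screen, so a 28-day 3D pilot comes before the loading runs.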